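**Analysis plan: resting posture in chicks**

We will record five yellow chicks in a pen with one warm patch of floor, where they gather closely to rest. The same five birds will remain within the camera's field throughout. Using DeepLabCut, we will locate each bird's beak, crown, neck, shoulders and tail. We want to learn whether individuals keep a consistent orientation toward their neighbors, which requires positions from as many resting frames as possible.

The usual choice is multi-animal DeepLabCut, but it drops keypoints when similar animals bunch together, exactly the moments we need. We will therefore test a second pipeline against it.

After multi-animal tracking, we will fix identity swaps and overlay two tracked points per chick in that bird's own color. A single-animal EfficientNet_b0 project will define every bird and landmark combination separately, such as `blue_beak`. We will label by color, estimate hidden parts, and train and predict on the overlaid videos, adding about 200 frames per round until held-out accuracy plateaus.

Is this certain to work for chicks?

No. It yields more correct points for small groups of black mice in DeepLabCut 2.2.3, and for fish and dancers on training videos. Chicks need their own check, and misplaced points can increase.

We will hand-label gatherings withheld from training and calculate correct points over all true points, so that omissions lower the score. Misplacements and wrong identities will be tallied separately. We will adopt the second pipeline if it scores higher with tolerable misplacements, and otherwise retain the first.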